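A hasty reader would decide that the worm's neuron doesn't need the gene. A deletion in the gene's control region disrupts behaviour, yet one phase of the neuron's calcium response persists. Remove the gene's function entirely, however, and that phase vanishes. Nobody knows why, though lingering expression is one candidate.

Bacteria offer a companion case. The antibacterial protein colicin N needs a surface sugar to make them leak potassium. Blocking the sugar's attachment stops leakage, while disrupting its supply barely helps, possibly because some receptor remains. In both cases, a plausible stand-in for absence behaves quite differently from absence itself.

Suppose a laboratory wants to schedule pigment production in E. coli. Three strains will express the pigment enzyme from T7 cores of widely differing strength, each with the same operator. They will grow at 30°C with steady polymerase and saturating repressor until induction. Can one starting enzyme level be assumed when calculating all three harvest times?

Repression is the stand-in here, as the control-region deletion and the supply mutation were. The strongest strain will begin with more enzyme than the others, so it may reach its pigment target early, and its head start could be misread as faster induction.

The size of that starting difference follows an empirical rule. Repressed T7 promoters leak in proportion to their drive, the polymerase level divided by the core's activation constant, however much extra repressor is supplied. Tenfold more drive means roughly tenfold more leak above background.

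Before fixing the timetable, use a reporter to titrate polymerase without repressor. Fit a model in which polymerase and repressor compete, leaving the activation exponent free, and calibrate each core below saturation. Next, raise repressor until output plateaus. That floor, minus background and divided by drive, is the operator's leak coefficient. Add coefficient times drive to the model, verify it with another core and polymerase level, and give each strain its own starting value.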